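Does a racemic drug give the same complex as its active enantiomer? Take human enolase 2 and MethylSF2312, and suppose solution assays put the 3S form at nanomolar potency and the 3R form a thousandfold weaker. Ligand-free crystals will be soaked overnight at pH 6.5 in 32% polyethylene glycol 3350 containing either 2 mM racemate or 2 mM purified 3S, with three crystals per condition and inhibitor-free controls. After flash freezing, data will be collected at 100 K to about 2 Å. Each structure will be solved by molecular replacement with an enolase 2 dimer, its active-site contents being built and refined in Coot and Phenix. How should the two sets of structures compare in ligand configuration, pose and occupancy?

The racemic soak supplies 1 mM of each enantiomer. Although 3R could bind at that concentration on its own, here it competes with an equal amount of something a thousandfold tighter, so it should fill only about 0.1% of sites. It would need roughly 10–20% occupancy to show at 2 Å, meaning that the soak or lattice would have to erase about a hundredfold of the selectivity. PEG, pH 6.5 and freezing are unlikely to do that. Overnight is ample for exchange in ordinary crystals, and a normal drop holds far more 3S than a crystal can consume.

The soak could also alter the inhibitor. However, the C3 methyl replaces the acidic hydrogen that lets the parent compound racemise, so that centre is locked. The C5 hemiaminal can still equilibrate through ring opening, but it does so in both soaks, allowing the enzyme to select the same form.

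The remaining concern is magnesium, which the inhibitor needs for binding. A metal-free soak could leach it from the crystals, and the phosphonate and hydroxamate groups can bind it in solution. Both conditions contain the same 2 mM total of chelator, though, and the inhibitor stabilises the metals once it is in the active site, so this should not separate the two sets. Keep your crystallisation magnesium in the soak and check the pH after adding compound. Concentrated PEG may slightly shrink the cell or restrict an active-site loop, but again equally in both.

You should get essentially the same complex from both soaks, with the 3S configuration, the same magnesium-coordinating pose and matching occupancy close to full. The racemate should give neither half occupancy nor visible 3R density, because 1 mM and 2 mM 3S are both saturating. Any differences should be on the scale of crystal-to-crystal variation, and the inhibitor-free controls should lack the ligand density.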